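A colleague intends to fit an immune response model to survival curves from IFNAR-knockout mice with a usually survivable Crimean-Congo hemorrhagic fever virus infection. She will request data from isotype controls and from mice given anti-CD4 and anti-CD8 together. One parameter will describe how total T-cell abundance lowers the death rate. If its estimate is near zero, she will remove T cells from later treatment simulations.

The proposed model forces mortality to rise as more T cells are removed. With at least one isolate, these mice violate that assumption: most die after either single depletion, while double depletion gives better survival. Her two curves could fit well with a parameter near zero even though each subset matters.

She should request matched isotype, anti-CD4, anti-CD8 and combined groups, with depletion verified. The model needs a term for each depletion and an interaction free to take either sign. Since laboratories report different patterns, her own data should determine that interaction, and it should carry no mechanistic label. If a single depletion proves worse than the combination, she should seek a replicate and estimate each subset's effect against isotype.

She should also fit daily weight and tissue viral RNA around day 21, treating late values as conditional on survival. Both reveal harm from combined depletion that mortality can conceal.

The recommendation is to expand the data request and retain both T-cell compartments unless confidence intervals rule out relevant effects on all three outcomes.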